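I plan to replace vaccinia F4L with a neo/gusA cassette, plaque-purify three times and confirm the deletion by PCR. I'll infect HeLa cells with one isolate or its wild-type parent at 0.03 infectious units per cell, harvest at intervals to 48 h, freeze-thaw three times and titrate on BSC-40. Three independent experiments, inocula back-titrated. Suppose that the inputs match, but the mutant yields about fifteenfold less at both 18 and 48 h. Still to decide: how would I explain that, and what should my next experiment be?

Marker replacement works best where genes are separable and the cassette leaves its neighbours alone. Vaccinia has no splicing and its genes generally have their own short promoters, but they are tightly packed, so your deletion could clip an adjacent promoter or the cassette could disturb nearby transcription. A single isolate could also carry an unrelated mutation that PCR would miss.

Either accident would have to cost most of a fifteenfold yield to change your interpretation. That is unlikely with intact flanking sequences, since the immediate neighbours, F3L and F5L, are dispensable for replication in culture, and severe incidental mutations are uncommon. F4 loss offers a direct explanation, because it removes the small subunit of the reductase that supplies precursors for viral DNA. Just allow the mutant's potentially smaller plaques to become countable when titrating.

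I would read this as a real replication defect, most likely from inadequate deoxynucleotide supply, with host reductase supporting the remaining growth. The similar gap at 48 h need not mean that the defect is only early, as wild type may be running out of cells. Next, complement the mutant with F4 while leaving the cassette in place, and measure yield and viral DNA accumulation. I expect both to return towards wild-type levels.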